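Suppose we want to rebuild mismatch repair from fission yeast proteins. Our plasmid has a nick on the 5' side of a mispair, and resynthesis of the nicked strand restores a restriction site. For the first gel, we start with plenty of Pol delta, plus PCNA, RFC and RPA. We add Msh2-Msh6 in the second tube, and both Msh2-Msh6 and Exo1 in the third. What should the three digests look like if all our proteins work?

You might sketch a rising staircase, with each protein adding to the polymerase's background. Sketch a valley instead.

Pol delta can restore the site unaided by peeling up the nicked strand. That leaves a flap, so one restriction fragment runs slowly. With budding yeast proteins, Msh2-Msh6 shuts this route down through its interaction with PCNA, even if it cannot bind the mispair. Product returns, at normal fragment sizes, when Exo1 or Rad27 is supplied.

So divide your moles of Msh2-Msh6 by your moles of PCNA trimer. Near 1.3, predict flapped product in tube one, almost nothing in tube two, and mature product in tube three. Judge Exo1 by comparing three with two. Subtracting tube one would remove a background that Msh2-Msh6 has already suppressed. Add a fourth tube with Exo1 but no Msh2-Msh6 to see what the nuclease does by itself.

This behavior is not established for fission yeast, so test it. Titrate Msh2-Msh6 without nuclease, and if the product fades, check that extra PCNA brings it back.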